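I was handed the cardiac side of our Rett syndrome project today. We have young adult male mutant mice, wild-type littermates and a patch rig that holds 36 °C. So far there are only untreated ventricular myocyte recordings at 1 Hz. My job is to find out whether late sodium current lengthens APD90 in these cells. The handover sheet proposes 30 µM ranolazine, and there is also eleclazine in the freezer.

My choice of drug will largely decide the answer. It is tempting to think that less inward current means a shorter action potential, and that ranolazine's IKr block can be ignored in a mouse. But dismissing IKr says nothing about its other targets. At 30 µM, I should actually expect a longer APD90 despite real late current inhibition. Other potassium channels might explain that, though I can't name the mechanism.

So I'll build the test around 10 µM eleclazine, which is more selective and should shorten APD90. Ranolazine can be a comparison arm, but it can't be my positive control. The littermates must get drug too. Their basal late current apparently matters, and they may shorten by a similar percentage, so a response in mutants alone wouldn't establish anything specific to the disease.

First I need proof of block. I'll pulse from −120 to −20 mV for one second, once every ten seconds, with and without each drug. Then I'll swap external sodium for N-methyl-D-glucamine and subtract what remains. My measure will be the integral over 350–800 ms divided by capacitance.

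Next come action potentials at identical doses. Each cell gets its own percentage, 100 × (APD90 after − APD90 before)/APD90 before. I'll add triangulation, APD90 − APD25, in case only the tail moves. Interleaved vehicle cells, held just as long, will tell me how much is drift.

The evidence behind all this is thin, so I'll run a pilot before settling animal numbers. As a rough guide, eleclazine might trim mutant triangulation by about a fifth. For ranolazine I'll commit only to a direction.

If both drugs block the current and only ranolazine prolongs, I'll suspect its other targets and judge late current from eleclazine. My conclusion will cover isolated mouse cells at these doses and this rate, with no claims about whole hearts or patients.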